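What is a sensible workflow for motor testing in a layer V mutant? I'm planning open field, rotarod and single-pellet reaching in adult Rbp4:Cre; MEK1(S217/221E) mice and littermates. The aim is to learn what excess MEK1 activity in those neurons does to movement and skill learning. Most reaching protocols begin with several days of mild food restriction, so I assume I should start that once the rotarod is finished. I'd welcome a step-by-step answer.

The step to change is the food restriction. These mutants can sicken and die on the usual mild regimen, though that rests on anecdote, and it is unclear whether staying above about 90% of initial weight helps. Rbp4:Cre also recombines in the liver, which is enlarged in the mutants. Liver disease is only a guess at the cause, and disease in any Cre-expressing tissue might progress however you feed them.

1. Follow weight, condition and survival in freely fed mutants and littermates at testing age. This shows whether they decline without any fasting.

2. Set humane endpoints in advance, and enroll only healthy animals.

3. Remove food for 2 hours, run one 5-minute reaching session, and return the food. Repeat daily, going up to 4 hours only if you need more reaches. Both groups learn over five days with fasts of this length.

4. Give controls, and any line you will compare directly, the identical schedule so that feeding doesn't confound genotype.

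5. Check every day for stable weight, good condition and enough reaches to score. Shortening the fast costs little, but its effect on survival is an open question. The restriction experience comes from males on a mixed background with a CAG-driven transgene, so watch other animals just as closely.

6. Expect normal rotarod performance, with less distance traveled and less center time in the open field. Before interpreting that, check liver recombination and weigh livers at scheduled culls. The low activity could be systemic, neural or anxiety-related. If you need to attribute it to layer V, try local viral delivery next, although it is untried as a fix here.

If your mutants stay healthy and reach readily, keep the brief fast. If they sicken on it or while freely fed, stop fasting them and move to brain-restricted targeting or, as an unproven alternative, younger mice.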